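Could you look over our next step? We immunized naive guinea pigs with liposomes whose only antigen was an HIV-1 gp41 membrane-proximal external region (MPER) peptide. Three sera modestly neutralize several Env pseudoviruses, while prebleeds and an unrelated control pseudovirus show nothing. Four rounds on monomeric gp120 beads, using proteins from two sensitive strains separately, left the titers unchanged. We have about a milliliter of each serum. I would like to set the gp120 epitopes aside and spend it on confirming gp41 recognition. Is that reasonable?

Yes, go ahead. Unchanged titers can mislead when the immune system has seen whole Env, as in infection. Antibodies to the N332 glycan supersite may then stay in solution despite gp120 adsorption, perhaps because they prefer trimers or different glycans. This may affect up to about half of broad N332-dependent plasmas, although laboratories disagree. With samples of that kind, you would check each adsorption result against single and double glycan knockouts in several strains.

Your animals, however, saw only a gp41 peptide. The supersite lies on gp120, so nothing in the immunogen could have raised a response to it, and the ordinary reading of your beads holds.

1. Record the adsorption result for each serum and virus as control ID50 divided by treated ID50, where ID50 is the reciprocal dilution giving half-maximal neutralization. Ratios of two or less count as no effect.

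2. Preincubate serum dilutions with soluble MPER peptide, with a scrambled peptide, or with buffer. Then titrate them against the HIV-1 pseudoviruses that they neutralize. Give this experiment first claim on your serum.

3. Include each peptide without serum to detect direct effects on entry. Also include a known MPER antibody, which should be competed, and a gp120 antibody, which should not.

4. Divide the ID50 with scrambled peptide by the ID50 with MPER peptide. Look for reproducible ratios above two across the sensitive strains. If a titer falls below the assay limit, report the ratio as a lower bound.

5. Summarize the median loss and the fraction of viruses affected. Call the activity MPER-directed if competition is consistent, and leave it unconfirmed otherwise.

Peptide binding or neutralization of an HIV-2 MPER chimera would not replace the competition experiment, because neither shows which antibodies neutralize HIV-1. You do not need to reserve serum for N332 mutants.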